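The antibody MEM154 is meant to tell two variants of an immune receptor apart by staining only one strongly. It works on donor cells, but engineered cells with that same variant can stain faintly and be misassigned, probably because they display less receptor.

Plaque tests, meant to reveal bacterial CRISPR defence, can similarly miss a weakened system that still rejects plasmids, probably because repeated infection swamps it. Both tests, proven on strong cases, turn "less" into "none".

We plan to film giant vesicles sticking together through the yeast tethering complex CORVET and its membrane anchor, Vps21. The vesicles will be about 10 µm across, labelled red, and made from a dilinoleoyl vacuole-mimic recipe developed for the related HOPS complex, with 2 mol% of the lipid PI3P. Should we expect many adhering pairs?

Probably not. A recipe inherited from a tolerant performer can leave a more demanding one silent. HOPS resembles the bright donor cell, while CORVET, short of PI3P, could be wrongly declared inactive. The antibody and plaque problems call for different tests, but here we can improve the membrane.

On small liposomes, yeast CORVET needs about 10 mol% PI3P for efficient tethering. Flatter membranes may shift that requirement, so compare 2, 5 and 10 mol%, with Vps21-free controls. Subtract the added lipid from phosphatidylcholine, leaving 37.6 mol% at the highest level. Preserve the rest of the recipe, since even high PI3P fails in a plain dilinoleoyl phosphatidylcholine and phosphatidylethanolamine mixture.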